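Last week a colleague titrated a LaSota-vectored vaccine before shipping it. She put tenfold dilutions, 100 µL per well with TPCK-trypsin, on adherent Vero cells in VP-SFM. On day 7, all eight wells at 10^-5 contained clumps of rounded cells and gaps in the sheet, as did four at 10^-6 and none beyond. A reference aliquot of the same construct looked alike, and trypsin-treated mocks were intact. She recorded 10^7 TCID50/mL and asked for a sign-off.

Her value can be approved. A visual titer for a LaSota vector becomes doubtful when infected wells look almost normal. That can happen on HEK293, where a vaccine construct may cause only sparse rounding, or on DF-1, where nothing may appear. It is especially easy to miss when the assay was established with a GFP version alone.

She used Vero in VP-SFM, however, and the vaccine construct itself gave recognizable clumps and gaps. The intact mocks show that trypsin did not account for them. There is no reason to repeat the work on other cells or to adjust the number upward.

Only the ordinary arithmetic needs checking, using log10(TCID50/mL) = x + d(S − 0.5) − log10(V). The last completely positive dilution gives x = 5, and tenfold steps give d = 1. The positive fractions from there onward total S = 1 + 0.5 = 1.5, and the inoculum V is 0.1 mL. The result is 5 + 1 + 1 = 7, matching her entry.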